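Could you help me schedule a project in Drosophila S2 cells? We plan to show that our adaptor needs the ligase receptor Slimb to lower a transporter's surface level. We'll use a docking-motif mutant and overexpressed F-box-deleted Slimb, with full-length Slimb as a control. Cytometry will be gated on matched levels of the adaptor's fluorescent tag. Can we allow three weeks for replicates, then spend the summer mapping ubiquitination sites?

Poor expression of the mutant would be the usual concern, but your matched gates deal with that. What affects the calendar is that two apparently separate tests converge on a single docking site. Whether you alter a site or park something on it, you can evict all of its users, so both tests may come out positive whichever user does the work.

Your mutation alters the adaptor's motif, and truncated Slimb parks on it. An inert full-length control wouldn't help, because equal expression needn't mean equal time spent bound. You could therefore overrate Slimb and spend the summer mapping modifications that have nothing to do with the transporter's removal.

In flies this is a suspicion to check. It comes from HIV-1 Vpu and Slimb's human counterpart, β-TrCP, where labs get mixed results on the ligase requirement.

Your three weeks can establish motif dependence only, so schedule a test of endogenous Slimb before the mapping. Start with two non-overlapping double-stranded RNAs, measure the protein remaining, and confirm that a known Slimb substrate is stabilised. Within each treatment, divide the surface signal with adaptor by that without it, because depletion may move the baseline. If activity persists, don't call it independent, as residual Slimb might suffice.

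Reserve time for a knockout with add-back, made inducible if the cells need Slimb to grow. Flies have one gene to remove, where human cells have two. Run wild-type and mutant adaptor together, and commit the summer once knockout brings wild-type activity down to the mutant's level and restored Slimb brings it back.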